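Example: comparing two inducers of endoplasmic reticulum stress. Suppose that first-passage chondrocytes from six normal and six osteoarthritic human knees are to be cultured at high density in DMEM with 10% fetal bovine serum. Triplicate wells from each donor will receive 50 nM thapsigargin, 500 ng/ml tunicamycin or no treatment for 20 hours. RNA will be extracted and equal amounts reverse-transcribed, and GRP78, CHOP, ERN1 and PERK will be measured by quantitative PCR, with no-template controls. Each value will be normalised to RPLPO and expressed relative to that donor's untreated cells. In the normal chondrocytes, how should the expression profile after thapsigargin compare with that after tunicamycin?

Start with what each drug does. Thapsigargin inhibits the SERCA pump, draining the endoplasmic reticulum of the calcium that its chaperones need. Tunicamycin blocks N-linked glycosylation, so many newly made secretory proteins fail to fold. Although the initial lesions differ, both cause unfolded proteins to accumulate and activate the same three sensors: IRE1 (encoded by ERN1), PERK and ATF6.

Next, follow those sensors to the transcripts. GRP78 is induced mainly through ATF6, with help from IRE1 and spliced XBP1, while CHOP is induced mainly through PERK and ATF4. Both should rise strongly. IRE1 and PERK are themselves switched on chiefly by oligomerisation and phosphorylation, so their mRNAs should rise more modestly through transcriptional feedback.

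Could 20 hours of treatment kill enough cells to distort this picture? Prolonged stress can cause apoptosis, but these doses are moderate, and dense primary chondrocytes in 10% serum should remain largely viable over this period. Using equal amounts of RNA and normalising to RPLPO compensates for a modest loss of cells. For selection to explain a severalfold rise, most of the culture would have to die and leave behind cells that already expressed these genes highly, which is implausible here. The changes can therefore be read as a regulated stress response.

Finally, the two doses are not calibrated to produce equal stress, and the drugs act at different speeds, so the exact fold changes need not match. Comparing each treatment with the same donor's untreated cells removes much of the baseline variation between people.

In normal chondrocytes, the two profiles should therefore be broadly alike. Both drugs should raise GRP78 and CHOP markedly, roughly severalfold to tens of fold, with smaller increases in ERN1 and PERK, and any differences should lie mainly in the size of the response.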